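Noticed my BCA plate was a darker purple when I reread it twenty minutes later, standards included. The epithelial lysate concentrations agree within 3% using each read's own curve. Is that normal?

Yes, that's normal. BCA has no true endpoint, so protein keeps reducing copper and the purple deepens, faster if the plate is still warm. Your standards and lysates developed together, and agreement within 3% is ordinary assay variation, so you can use the concentrations as they are.

- Keep the read taken at your protocol's usual time, typically after 30 minutes at 37 °C, and use it for all the samples.
- Always calculate from standards on the same plate and from the same read, as you did.
- Next time, add the reagent quickly with a multichannel pipette and let the plate cool for about five minutes before reading at 562 nm, which keeps timing differences between wells small.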